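Growing a bacterium and a fungus apart on agar is meant to reveal whether a diffusing signal induces fungal pigment. I read that even minimal medium can obscure the colour, possibly because the fungus grows so thickly that each cell gets too little inducer.

Transcript-scoring programs can similarly fail an accurate sequence when a longer, overlapping one is assigned its supporting reads. There is no common chemistry here, but I see common arithmetic: more takers, smaller portions.

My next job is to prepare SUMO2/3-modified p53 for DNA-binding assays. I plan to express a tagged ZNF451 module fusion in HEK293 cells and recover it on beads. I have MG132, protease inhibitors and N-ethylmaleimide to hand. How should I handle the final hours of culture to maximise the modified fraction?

My fusion is also one taker among many, so anything that multiplies the others could cost it. Undegraded proteins would correspond to the extra fungus, and SUMO2/3 to the inducer. Proteasome inhibition might leave so little p53 modified that I would overlook an effect on binding.

I'll skip MG132, which can suppress this module's output, probably by stranding SUMO2/3 elsewhere. Other labs' results are mixed, so I'll check treated against untreated wells. I'll harvest at 36 hours into cold buffer with 20 mM N-ethylmaleimide. My inactive reference will have both SUMO-interacting motifs mutated, since one mutation can leave it working in cells.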